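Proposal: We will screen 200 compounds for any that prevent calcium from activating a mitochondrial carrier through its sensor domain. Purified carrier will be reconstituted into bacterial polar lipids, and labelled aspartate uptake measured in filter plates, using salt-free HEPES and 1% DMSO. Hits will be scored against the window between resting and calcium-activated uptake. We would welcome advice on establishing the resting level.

Review: If resting means simply taking the activator away, the window will include all its physical effects as well as its signal, and the signal will be overrated. Chemists meet this when feeding acid and base into a dish to switch a surfactant. The resulting vortices look like the surfactant's work, yet the feeds produce them without it, possibly through buoyancy.

Calcium likewise has a second job, supplying counter-charge to your anionic lipids. At low salt, chelation alone can abolish uptake, probably by destabilising the vesicles. You could obtain a splendid window and spend the library on a regulation that doesn't exist.

Define rest with 5 mM EGTA and about 1.5 mM free magnesium, and match that free magnesium in the calcium wells. Include magnesium during reconstitution and washing too. Before screening, test a construct without the sensor, and a folded mutant with its calcium-binding residues changed to alanine. Proceed only if the intact carrier responds and neither control does.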